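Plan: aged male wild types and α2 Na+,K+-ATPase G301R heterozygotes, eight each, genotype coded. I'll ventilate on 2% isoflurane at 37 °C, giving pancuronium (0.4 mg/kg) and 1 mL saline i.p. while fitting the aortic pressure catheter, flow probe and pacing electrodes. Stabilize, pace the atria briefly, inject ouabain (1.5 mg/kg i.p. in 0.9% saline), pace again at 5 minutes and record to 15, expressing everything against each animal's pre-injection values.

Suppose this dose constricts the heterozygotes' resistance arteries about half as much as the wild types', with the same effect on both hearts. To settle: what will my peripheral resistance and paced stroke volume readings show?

Let's follow one small artery through the experiment. During surgery it sits in 2% isoflurane, which relaxes it and blunts the baroreflex, while pancuronium reduces vagal braking of the heart. The saline starts to be absorbed and supports filling. By baseline, we have a warm, oxygenated, somewhat dilated vessel that can still constrict. Could the anaesthetic hide our difference? It would have to nearly abolish the response or act very differently in the two genotypes. More likely it affects both similarly, and the weakened reflex helps us by buffering less of the constriction.

Now ouabain arrives in the peritoneum. Does our artery see it by five minutes? Leftover saline dilutes it and may slow uptake, but the dose is roughly 2 µmol/kg, and the sensitive α2 pump responds at submicromolar concentrations, while mouse α1 is largely spared. We may be pacing on the rising part of the response, but both groups share that delay, and recording to fifteen minutes shows us the rest. Drift from fluid uptake or anaesthesia would have to rival the drug effect over that short window, which is unlikely after a stable baseline.

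Finally, we move to the ventricle. Pacing fixes its rate, so a change in filling time won't masquerade as a change in performance. Both hearts receive the same direct drug effect, but the wild-type heart ejects against a larger rise in load.

So we should see peripheral resistance, calculated from mean pressure over flow, rise in both groups, with roughly half the fractional rise in heterozygotes. As an illustration, 20% in wild types would pair with about 10%. Paced stroke volume relative to baseline should be modestly higher in heterozygotes, falling less or rising more depending on how much inotropy offsets the load. That difference would reflect afterload and would not show a stronger cardiac response to ouabain.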